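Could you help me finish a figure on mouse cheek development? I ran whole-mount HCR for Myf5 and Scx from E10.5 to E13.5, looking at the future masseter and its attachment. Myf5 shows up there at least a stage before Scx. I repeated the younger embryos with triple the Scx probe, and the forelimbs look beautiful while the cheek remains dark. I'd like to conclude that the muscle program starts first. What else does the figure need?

It needs fresh-frozen sections, because whole mounts can overlook early facial Scx and produce exactly that gap. Tripling the probe and lighting up the forelimb cannot show that the cheek is truly empty.

Freeze unfixed heads in OCT, including every dark-cheeked stage. Cut 12–20 µm serial sections, postfix them, and repeat HCR for both genes. Look for signal above no-probe slides in adjacent sections from several embryos, going younger until it vanishes. Take your dates from those slides. Should the genes emerge together, you cannot say which leads.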